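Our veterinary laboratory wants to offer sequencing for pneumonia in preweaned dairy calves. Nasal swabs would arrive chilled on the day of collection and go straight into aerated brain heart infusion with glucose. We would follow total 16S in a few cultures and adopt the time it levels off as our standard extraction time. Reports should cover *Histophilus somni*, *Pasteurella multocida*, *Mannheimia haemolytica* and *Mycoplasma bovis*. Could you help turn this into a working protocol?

Set the extraction time from the target species' own curves, because total 16S can flatten while one of them is still rising. With dry-frozen nasopharyngeal swabs from feedlot calves, total 16S in this broth levels off at 10 h, yet *H. somni* DNA in some positives, at least, peaks near 14 h. Typical coverage is then three or more times as deep. Nobody should assume the same timing for fresh dairy nasal swabs, so treat 14 h as your starting value and test it.

1. Collect paired swabs, and use conventional culture of one from each pair to identify three or four *H. somni* positives and one negative. Make sure the other broth targets are represented.
2. After your normal chilled transport, put each companion swab head in 14 mL of brain heart infusion with 1% glucose. Stir vigorously at 35°C under an air-permeable seal. The need of *H. somni* for CO₂ and supplements in pure culture is no reason to reject this broth untested.
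3. Pellet 1 mL at 0, 8, 10, 12, 14 and 16 h, and extract every pellet identically.
4. Run species-specific qPCR with standards. Copies per mL equal copies per reaction multiplied by elution volume, divided by template volume, for a 1 mL pellet. Load a fixed volume, since a fixed DNA mass measures only the species' share.
5. Plot the positives individually. Averaging them with negatives can conceal a rise.
6. If *H. somni* never exceeds its starting level, distrust negatives from this broth and try supplemented broth in 5% CO₂, testing it the same way.

Give *M. bovis* a separate assay. In frozen feedlot swab enrichments it stays scarce at both times, and waiting loses some detections. Interpret findings alongside clinical signs, and avoid ranking organisms by read share, which incubation distorts.

If *H. somni* does rise, keep the broth and write into your protocol the hour when it, *P. multocida* and *M. haemolytica* are jointly highest.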